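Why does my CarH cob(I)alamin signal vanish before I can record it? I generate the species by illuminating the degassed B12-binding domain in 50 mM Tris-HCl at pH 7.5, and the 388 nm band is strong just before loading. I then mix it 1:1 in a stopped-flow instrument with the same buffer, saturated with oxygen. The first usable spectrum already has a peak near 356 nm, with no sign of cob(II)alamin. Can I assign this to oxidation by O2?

Yes, you can. Tris would be a suspect if an anaerobic sample were drifting to Co(II) over tens of minutes, since that process is slower in phosphate. You are mixing with oxygen-saturated buffer, however, which takes CarH-bound Co(I) to Co(III) in about a millisecond without Co(II) accumulating. Your 356 nm peak fits that product, and the slow buffer-dependent decay has no time to contribute. Switching to phosphate would not save the signal. Keep your buffer, and report oxidation to Co(III) within the instrument's dead time, along with the mixing conditions.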